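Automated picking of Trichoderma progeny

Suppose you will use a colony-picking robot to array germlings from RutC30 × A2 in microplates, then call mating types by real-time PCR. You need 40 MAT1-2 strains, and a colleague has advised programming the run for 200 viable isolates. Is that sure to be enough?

Yes, with about 95% assurance, provided the cross repeats its usual frequency. Only about a quarter of its progeny are MAT1-2, so 80 isolates, the usual 1:1 allowance, would supply around 20.

1. Have the robot take every germling, so that picking adds no selection. Even complete picking leaves MAT1-2 scarce.
2. Fill 200 wells with growing cultures, because 40 ÷ 0.25 = 160 meets the target only on average.
3. Type them beside both parents to verify the calls, and pick more if you have fewer than 40.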